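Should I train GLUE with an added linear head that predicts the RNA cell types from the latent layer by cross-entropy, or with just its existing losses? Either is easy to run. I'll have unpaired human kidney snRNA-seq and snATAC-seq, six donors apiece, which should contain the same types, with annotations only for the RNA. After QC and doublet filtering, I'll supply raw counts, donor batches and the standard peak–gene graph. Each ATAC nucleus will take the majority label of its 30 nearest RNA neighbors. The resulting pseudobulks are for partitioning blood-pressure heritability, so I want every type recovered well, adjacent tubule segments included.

An RNA nucleus entering GLUE passes through the RNA encoder, while an ATAC nucleus passes through a separate one. Their positions become comparable because the peak–gene graph links the features used to reconstruct them and an adversary encourages the two distributions to overlap. Raw counts suit the decoders, donor batches are supplied, and doublet filtering reduces false bridges between types. With the same types expected on both sides, there is little reason to fear a population being forced onto an unrelated partner.

With the added head, the RNA nucleus receives another push, toward its annotated side of a linear boundary. That sounds useful for adjacent tubule segments, but the encoder can satisfy it using any discriminating transcripts, including those with little counterpart in linked peaks. It can also open a gap where the biology is a gradient and the annotation merely drew a line.

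The ATAC nucleus from the same stretch of tubule receives no label gradient. It may be left between the newly separated RNA clusters, or be pushed into one by the adversary, which rewards overlap whether or not the identity is right. Its thirty nearest RNA neighbors then vote however distant they are, and can agree unanimously on the wrong segment. Cleaner RNA clusters and more confident votes would therefore not demonstrate better transfer.

Finally, that nucleus contributes its fragments to a pseudobulk. Systematic exchanges among distal convoluted tubule, connecting tubule and collecting duct would blur precisely the regulatory differences that matter for blood pressure. A lightly weighted head might help, but without ATAC annotations, a modest gain would be hard to distinguish from this harm. The existing losses at least leave the boundaries to expression, accessibility and their links.

Train GLUE with its existing losses. Before partitioning heritability, inspect the neighboring segments' pseudobulks for accessibility at established markers such as SLC12A1, SLC12A3 and AQP2. Keep the labels where the expected patterns separate, and merge any pair that remains indistinguishable, reporting its enrichment jointly.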